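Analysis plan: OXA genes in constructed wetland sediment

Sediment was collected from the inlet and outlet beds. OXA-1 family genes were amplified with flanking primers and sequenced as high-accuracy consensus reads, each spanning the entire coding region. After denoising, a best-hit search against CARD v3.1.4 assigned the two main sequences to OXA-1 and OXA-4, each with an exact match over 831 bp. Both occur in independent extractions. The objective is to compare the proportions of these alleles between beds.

A hasty decision to merge these similar labels would erase the very difference being measured. Merging is appropriate when one reference is simply a shorter copy of another. In this CARD release, OXA-33 and OXA-140 are both contained in OXA-4, and short-read hits to them would need to be traced to that allele and verified by assembly.

Here, every read spans the whole gene, including the positions that separate OXA-1 from OXA-4. Both assignments match complete references and recur across extractions. The names therefore reflect real sequence differences, and the best-hit assignments will be used as they stand.

Each quality-filtered read will be counted once under its denoised sequence. For each sample, an allele's proportion will be its read count divided by all retained OXA-1 family reads. The alleles are equally long, so no length correction is needed, and assembly is unnecessary. We will report proportions by bed with the variation among replicate samples, describing them as shares of the amplified family.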